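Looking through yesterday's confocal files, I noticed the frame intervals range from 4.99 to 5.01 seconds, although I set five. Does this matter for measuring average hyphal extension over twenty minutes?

No, that doesn't matter, and your files are fine to use. A variation of 0.01 seconds is ordinary timing jitter. It amounts to 0.2% of a single interval, and the slightly long and short intervals tend to cancel. Even if every one erred in the same direction, you would be off by only 2.4 seconds in twenty minutes, far less than the variation between hyphae.

Just divide the distance each tip grew by the elapsed time, using either the nominal five seconds or the first and last timestamps. Remember to count intervals rather than frames, so 241 frames span twenty minutes. If a hypha curves, measure along its path, since a straight line from start to finish will underestimate extension.

For a quick measurement in Fiji, draw a segmented line along the hypha and make a kymograph. The slope of the tip's edge gives you the rate, and any pauses will be obvious.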